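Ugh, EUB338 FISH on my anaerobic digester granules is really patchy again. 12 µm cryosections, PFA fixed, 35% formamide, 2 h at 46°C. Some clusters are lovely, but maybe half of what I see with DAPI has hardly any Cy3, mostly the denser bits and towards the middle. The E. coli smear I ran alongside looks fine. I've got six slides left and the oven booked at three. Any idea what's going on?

My best bet is that many of the dark cells are methanogenic archaea, which EUB338 doesn't target. They can easily make up half a granule and typically form dense interior clusters. Your bright clusters and E. coli suggest the hybridisation itself works.

At three, I'd use two slides: one with EUB338 plus ARCH915 in Cy5 or another distinct colour, and one with NON338 for background. Your 35% formamide suits both. If your ARCH915 is also Cy3, use an adjacent section. If you have none, look at an unstained section under roughly 420 nm excitation. Blue-green F420 autofluorescence supports methanogens, although fixation weakens it and Methanosaeta is faint anyway.

If ARCH915 fills the gaps, nothing needs fixing. For cells that stay dark with both probes, use the other four slides on these possibilities, in order:

- Starved core cells may have too few ribosomes. Faint signal above NON338 at longer exposures points this way. Try hybridising for 4 h or overnight in a well-sealed humid chamber, with CARD-FISH as the fallback.
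- Some cell walls may be excluding the probe, especially PFA-fixed Gram-positives. Try 10 mg/ml lysozyme for 15 to 30 minutes at 37°C, then 50, 80 and 96% ethanol for three minutes each. Lysozyme won't open methanogens, which may need a brief proteinase K treatment.
- EUB338 alone misses many Planctomycetes and Verrucomicrobia and some Chloroflexi. Use an equimolar mix of EUB338 I, II and III, today if you have it.

If your slides carry several sections, ring each with a hydrophobic pen to test more than one condition per slide.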